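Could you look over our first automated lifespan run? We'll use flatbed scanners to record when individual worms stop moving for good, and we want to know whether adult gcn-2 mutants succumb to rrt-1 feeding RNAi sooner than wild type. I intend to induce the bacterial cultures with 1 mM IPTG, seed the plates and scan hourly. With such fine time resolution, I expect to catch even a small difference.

Change the culture recipe before loading the scanners. At 1 mM, these genotypes die about equally early, so even precise death times can suggest that gcn-2 offers no protection. At 0.25 mM, expect the mutants to live about a tenth less than wild type. Give each genotype both RNAi and empty vector, with around 100 adults per group on several plates distributed among the scanners. Express each strain's RNAi lifespan relative to its own control, then compare strains. Induce all the liquid cultures, including empty vector, with 0.25 mM IPTG.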